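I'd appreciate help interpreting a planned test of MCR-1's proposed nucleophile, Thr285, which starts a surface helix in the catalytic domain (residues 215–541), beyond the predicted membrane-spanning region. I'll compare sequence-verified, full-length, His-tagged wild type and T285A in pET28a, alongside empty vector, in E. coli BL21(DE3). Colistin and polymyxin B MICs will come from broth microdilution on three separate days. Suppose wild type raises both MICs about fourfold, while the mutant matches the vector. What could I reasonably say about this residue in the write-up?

I'll start with what could make a working mutant look like empty vector, given that the window is only two doubling dilutions. Both polymyxins stick to polystyrene and pipette tips, while calcium and magnesium in the broth compete with them for lipid A. These effects can shift absolute MICs appreciably, but all three strains meet the same plastic and medium. They would have to hide resistance in the mutant alone, and I see no reason for that.

Next I wonder about the expression system. Kanamycin selection is shared, and the His tag evidently permits activity because the tagged wild type protects. IPTG, if used, could drive enough membrane protein production to stress the envelope, a burden the empty vector lacks. However, wild type and mutant should bear much the same burden, so it is unlikely to cancel a fourfold benefit in only one.

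That leaves the substitution itself. Threonine at the start of a helix can cap it, so alanine might cost some stability, and sequencing cannot show that the protein is present. Still, losing a cap typically costs roughly 1 kcal/mol, which would seldom unfold a large, disulfide-bonded domain, and the membrane anchor is untouched. Nearly all the functional protein would have to disappear, so I find loss of the active-site hydroxyl the likelier explanation. An anti-His blot of membrane fractions would check abundance, though not folding.

I would therefore write: "Wild-type MCR-1 raised colistin and polymyxin B MICs approximately fourfold, whereas T285A was indistinguishable from empty vector. Thr285 is thus required for detectable resistance in this system, consistent with its proposed role as the catalytic nucleophile." I would stop short of claiming zero enzyme activity or proof of mechanism, since MICs are coarse and the same hydroxyl also helps coordinate the active-site zinc.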